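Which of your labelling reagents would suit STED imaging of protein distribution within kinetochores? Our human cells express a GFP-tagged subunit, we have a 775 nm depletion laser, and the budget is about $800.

I'd choose an anti-GFP nanobody conjugated to Abberior STAR 635P or ATTO 647N. Both deplete well at 775 nm, and a nanobody holds the dye within a few nanometres of GFP, whereas two antibodies can add 10 to 20 nm. One vial plus mountant should fit your budget, but confirm current prices.

Fix in 4% formaldehyde for ten minutes, permeabilise, block and stain for an hour, starting around 1:250. Mount on #1.5H coverslips in ProLong Diamond, or a non-hardening medium to preserve depth. Omit DAPI, which can add background.

If the subunit is scarce, polyclonal anti-GFP with a STAR RED secondary is brighter, at some cost in precision. Spend any remainder on a CENP-C antibody and an Alexa Fluor 594 secondary, giving you an inner kinetochore reference with the same depletion laser.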